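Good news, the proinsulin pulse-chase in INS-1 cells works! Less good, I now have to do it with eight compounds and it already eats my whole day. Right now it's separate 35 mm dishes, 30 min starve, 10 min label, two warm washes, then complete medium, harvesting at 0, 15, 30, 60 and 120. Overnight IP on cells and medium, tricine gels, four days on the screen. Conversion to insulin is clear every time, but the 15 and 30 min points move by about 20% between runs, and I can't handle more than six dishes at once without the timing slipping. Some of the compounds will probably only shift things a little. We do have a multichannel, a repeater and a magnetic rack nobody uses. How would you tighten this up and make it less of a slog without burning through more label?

I'd label one batch of cells in suspension and split it for the chase. Every compound then shares the same pulse, and you lose the dish-by-dish washing that probably causes your early scatter. Conversion is changing quickly around then, so small slips in time or temperature matter.

Detach gently, allow about an hour to recover, then starve and label for your usual times. Try 5 to 10 million cells per mL at your current label concentration, keeping cells per sample similar. Stop with warm medium containing 5 mM each of cold methionine and cysteine, spin once, and use the repeater to dispense into a deep-well plate containing compounds in HEPES-buffered chase medium. Keep it in a 37 °C water bath with glucose and DMSO matched. Mix and sample with the multichannel into an ice-cold plate, then spin to separate cells from medium.

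Compare this once against dishes. If suspension changes conversion or secretion, or the compounds need pretreatment, use coated 24-well plates with about 200 µL of label per well, one plate per time point.

Screen with a shared zero plus 30 and 60 min, with duplicate vehicle controls, and save full curves for hits. Calculate insulin as a fraction of insulin plus proinsulin, including the medium and correcting for any labeled residues lost in processing. That cancels most recovery error. Compare with same-day vehicle over three or four independent runs, and let the scatter tell you whether small effects need more.

Move the IPs to protein A/G magnetic beads, checking recovery once (protein A is better for guinea pig antibodies). You can also freeze lysates and media at harvest and do the IPs together another day.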